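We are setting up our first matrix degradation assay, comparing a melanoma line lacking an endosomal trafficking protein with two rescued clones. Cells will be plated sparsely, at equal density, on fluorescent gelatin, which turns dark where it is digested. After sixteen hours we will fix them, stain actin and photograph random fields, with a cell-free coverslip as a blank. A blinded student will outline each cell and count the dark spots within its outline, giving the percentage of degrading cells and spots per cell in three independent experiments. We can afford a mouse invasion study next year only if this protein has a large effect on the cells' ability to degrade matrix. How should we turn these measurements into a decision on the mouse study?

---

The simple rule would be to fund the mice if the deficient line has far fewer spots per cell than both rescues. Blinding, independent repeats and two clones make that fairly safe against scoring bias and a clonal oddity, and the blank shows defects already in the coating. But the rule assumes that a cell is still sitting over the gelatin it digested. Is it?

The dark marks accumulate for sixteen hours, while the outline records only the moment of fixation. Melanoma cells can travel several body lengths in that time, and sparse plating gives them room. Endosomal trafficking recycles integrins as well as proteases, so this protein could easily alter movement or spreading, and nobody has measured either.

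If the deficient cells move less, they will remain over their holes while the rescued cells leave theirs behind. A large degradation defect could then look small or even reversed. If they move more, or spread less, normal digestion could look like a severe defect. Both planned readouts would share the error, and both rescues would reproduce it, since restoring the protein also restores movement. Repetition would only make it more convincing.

Would outlines be enough if the cells stayed still? Only if their proteases stayed with them. Cells also release proteases, both soluble and on vesicles, and endosomes are a source of those vesicles. Losing this protein could therefore change digestion far from a cell much more than digestion beneath it. The outlines would miss that change, and a single total would dilute it with the less affected part.

I would have the blinded student score the two separately in the same photographs. Report the percentage of degrading cells, underlying spots per degrading cell, and outside spots per unit of cell-free area, corrected for the blank. Keep the final cell densities comparable, because more cells can release more enzyme. Since outside spots could also be footprints, track live cells on the same gelatin over the sixteen hours. If the line with more distant spots is no faster, extra travel becomes an unlikely explanation, although that alone would not prove secretion.

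Define large beforehand, say twofold in either direction. Fund the mice if either local or distant degradation differs that much from both rescues across the three experiments, and movement does not account for it. A modest difference beneath the cells is not enough to reject the study.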